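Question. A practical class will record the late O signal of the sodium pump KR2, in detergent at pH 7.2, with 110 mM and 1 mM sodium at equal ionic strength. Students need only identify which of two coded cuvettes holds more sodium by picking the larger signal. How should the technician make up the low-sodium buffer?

Model answer. Some other salt must fill the gap, and a filler that mimics the missing ingredient narrows the difference between samples. The customary KCl may do so. KR2 can transport potassium weakly, which probably accounts for a small O signal that 1 mM sodium alone scarcely produces. Laboratories disagree, so anyone assigning that signal to an ion should check it against a potassium-free buffer with the same sodium. Nor would its absence prove proton pumping, since O is an unreliable gauge of transport.

To mislead this class, though, the filler would have to erase or reverse the ranking. The signal in 110 mM sodium is strong, and any potassium signal is small, so students will pick the same cuvette either way. The technician should use 1 mM NaCl plus 109 mM KCl at pH 7.2, with equal protein in both cuvettes.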